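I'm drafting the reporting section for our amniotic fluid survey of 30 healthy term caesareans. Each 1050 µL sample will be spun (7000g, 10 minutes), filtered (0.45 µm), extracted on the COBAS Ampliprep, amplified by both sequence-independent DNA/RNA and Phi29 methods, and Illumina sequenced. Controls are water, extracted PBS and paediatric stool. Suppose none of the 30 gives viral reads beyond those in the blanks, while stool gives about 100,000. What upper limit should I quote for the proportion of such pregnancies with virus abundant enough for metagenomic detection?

The arithmetic is simple provided that each negative is a real opportunity to detect virus, so I would first consider whether amniotic fluid could suppress amplification. It contains urea, salts, protein, surfactant and sometimes blood or meconium, and a successful stool control doesn't directly test that matrix. To undermine your limit, though, inhibitors would have to survive purification and disable amplification in an appreciable share of samples. Term amniotic fluid is mostly dilute fetal urine and lung fluid, your spin and filter remove particulates, and Ampliprep's bind-and-wash extraction routinely handles richer material such as plasma. Substantial inhibition is therefore unlikely. Spiking an aliquot would document recovery, but the calculation doesn't depend on doing so.

The other consideration is what the preparation can see. Spinning and filtering remove cell-associated virus and some large particles, and roughly a millilitre of input can miss very low concentrations. That would matter if you claimed sterility. Your endpoint is virus abundant enough for metagenomic detection, however, and most free virions will pass through these steps, with your two amplification methods covering both RNA and DNA genomes. These limits define the endpoint without changing the count.

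With no positives among 30 independent pregnancies, solve (1 − p)^30 = 0.05, which gives p = 9.5%, close to the rule-of-three value of 10%. I would quote about 10% and write: "No viral signal above negative controls was detected in any of 30 samples (one-sided exact 95% upper confidence limit, 9.5%, for the prevalence of virus detectable by this workflow in healthy term caesarean pregnancies)." If you use two-sided 95% intervals elsewhere in the report, give the Clopper–Pearson interval of 0 to 11.6% instead.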